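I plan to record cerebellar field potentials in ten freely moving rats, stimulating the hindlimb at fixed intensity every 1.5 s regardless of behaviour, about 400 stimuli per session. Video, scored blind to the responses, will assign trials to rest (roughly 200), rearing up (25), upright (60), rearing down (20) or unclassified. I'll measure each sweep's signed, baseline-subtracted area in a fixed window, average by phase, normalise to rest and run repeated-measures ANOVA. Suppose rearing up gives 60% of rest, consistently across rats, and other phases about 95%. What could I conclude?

I could conclude that the cerebellar response to a fixed hindlimb stimulus depends on behavioural phase, falling by about 40% during rearing up and staying close to its resting size while upright or rearing down.

The trial counts are very unequal, so could averaging 25 sweeps against 200 produce that difference? It would have to shift the expected mean, and with this measure it does not. Signed area in a fixed window is linear, so background fluctuations that are not locked to the stimulus add and subtract equally, however many sweeps are averaged. A peak or rectified area taken from an averaged trace could be biased by residual noise, but that would tend to inflate the sparsely sampled phases.

Fewer trials only make each estimate less precise. With similar sweep variability, the standard error for rearing up will be roughly three times that for rest, but those errors will not fall in the same direction across ten rats. Rearing down also has even fewer trials and still sits at 95%.

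There is no need to discard rest trials to equalise the counts. I will use one mean per rat per phase, apply a sphericity correction to the ANOVA, and report the reduction with its confidence interval. The finding would be a reproducible depression of the evoked response specific to rearing up, with its site of origin a separate question.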